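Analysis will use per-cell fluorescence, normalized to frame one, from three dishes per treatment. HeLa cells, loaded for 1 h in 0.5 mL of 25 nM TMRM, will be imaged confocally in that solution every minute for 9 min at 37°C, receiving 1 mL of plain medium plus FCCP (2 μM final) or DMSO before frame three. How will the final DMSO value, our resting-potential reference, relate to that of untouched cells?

TMRM passes reversibly from medium to cytosol to mitochondrial matrix, accumulating according to the potential across each membrane. At 25 nM it is normally non-quenching, so cellular fluorescence depends on both those potentials and the external dye concentration. After an hour, the cells should be near equilibrium with the bath.

Adding 1 mL of plain medium to 0.5 mL lowers that bath from 25 nM to about 8.3 nM. Dye then leaves the cytosol, and mitochondrial dye follows, even though the potential is unchanged. The cells occupy too little volume for their released dye to restore the original concentration, and it becomes too dilute to contribute much to the confocal signal. Fluorescence therefore heads towards roughly one third of its starting value. Only about seven minutes remain, and equilibration takes minutes to tens of minutes, so the decline will probably be substantial but incomplete. Normalizing to frame one cannot correct it, because that frame precedes the dilution.

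Pipetting could also shift focus or briefly cool the cells, but gentle addition of warm medium should make this minor, and a focus shift would appear as an abrupt step. Bleaching over about ten modest exposures should likewise be small beside a threefold dilution.

The final DMSO value will therefore be lower than that of untouched cells, probably by some tens of percent. A rough expectation is 0.5 to 0.8 of frame one and still falling, against about 1 for untouched cells, without any true depolarization. FCCP should still produce a faster, deeper fall, and DMSO remains its matched control, but it does not represent an undisturbed resting signal. Both additions should be prepared in prewarmed medium containing 25 nM TMRM, with 3 μM FCCP in the treatment addition to give 2 μM final, and an untouched dish should confirm a flat baseline.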